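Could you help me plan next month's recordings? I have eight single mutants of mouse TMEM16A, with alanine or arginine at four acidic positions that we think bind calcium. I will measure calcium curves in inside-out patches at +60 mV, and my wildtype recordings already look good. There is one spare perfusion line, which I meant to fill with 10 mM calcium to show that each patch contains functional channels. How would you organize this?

How strongly an ion activates wildtype does not tell you how it will activate binding-site mutants. Yours may ignore 10 mM calcium or strontium, so give that line to the least affected activator, cadmium. Despite being three orders of magnitude weaker than calcium on wildtype, it opens alanine and arginine mutants, with no added cysteine. After each calcium curve, apply 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without chelators. Current that washes out and is missing from untransfected controls demonstrates functional channels, though it may be submaximal.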